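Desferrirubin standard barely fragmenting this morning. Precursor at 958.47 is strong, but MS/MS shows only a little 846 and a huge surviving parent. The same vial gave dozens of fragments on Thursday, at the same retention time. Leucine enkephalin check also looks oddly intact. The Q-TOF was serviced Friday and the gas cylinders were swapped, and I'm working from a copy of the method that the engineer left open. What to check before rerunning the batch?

Check the collision gas first, since two compounds failing to fragment after a cylinder swap suggests an empty cell. Confirm that the correct gas is connected, the valves are open and the gas is enabled in the software. Compare the cell pressure readback with Thursday's, then leak check and purge the reconnected line.

If the pressure is normal, the engineer's copy may have a low collision energy or a missing ramp. Reload the method from Thursday's data file.

Infuse leucine enkephalin and step from 10 to 40 eV. The 556 parent should give way to 397, 278 and 120. If it doesn't, despite normal pressure, call the engineer about the cell voltages. Otherwise, check calibration and rerun the batch once desferrirubin matches Thursday's spectrum.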